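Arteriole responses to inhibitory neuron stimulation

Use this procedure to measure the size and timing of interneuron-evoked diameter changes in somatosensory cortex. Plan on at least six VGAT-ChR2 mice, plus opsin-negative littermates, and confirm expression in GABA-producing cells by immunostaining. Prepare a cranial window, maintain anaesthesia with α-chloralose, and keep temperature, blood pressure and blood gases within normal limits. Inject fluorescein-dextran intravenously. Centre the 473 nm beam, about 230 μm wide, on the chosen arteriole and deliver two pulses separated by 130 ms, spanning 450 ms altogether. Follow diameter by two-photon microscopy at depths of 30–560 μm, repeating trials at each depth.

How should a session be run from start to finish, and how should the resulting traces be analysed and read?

I'll start with the light, since power isn't specified. The spot covers about 0.04 mm², so 1 mW gives roughly 25 mW/mm², ample for ChR2 near the surface. Two equal pulses would last 160 ms each and deliver about 0.3 mJ, warming tissue by a fraction of a degree. Higher powers can dilate vessels directly, but the opsin-negative littermates test that. Blue light fades over a few hundred micrometres, so I wouldn't assume equal drive at every depth.

Could pyramidal cells contribute through disinhibition or rebound? Driving all interneuron classes together should overwhelmingly suppress them. Rebound would have to approach a sensory-evoked burst to dominate the response, which seems unlikely after such brief stimulation under anaesthesia. A field recording can check this, but I wouldn't change the design.

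I'd therefore run it as written. After surgery, I'd let α-chloralose anaesthesia and blood gases stabilise, inject the dextran, trace arterioles from the pial network and confirm a sensory response. I'd use the lowest effective power, matched in littermates, and gate the detectors during pulses. At each depth, in shuffled order, I'd record at 10–20 Hz or faster for about 5 seconds before and 25 seconds after stimulation, repeating about ten times, 30–60 seconds apart, once baseline recovers. I'd top up fading dye, recheck physiology and finish by fixing tissue for immunostaining.

For analysis, I'd measure lumen width at half maximum, reject motion-affected trials and express changes relative to baseline. I'd extract onset by extrapolating the rising phase, then peak size, peak time and undershoot, summarising by depth within each mouse. Onsets hidden by gating would be flagged. I'd expect dilation of roughly several percent to ten percent, starting within about a second and often followed by constriction. With flat littermate traces, I'd read that as interneuron-evoked, remembering that deep responses may be partly conducted along the vessel.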